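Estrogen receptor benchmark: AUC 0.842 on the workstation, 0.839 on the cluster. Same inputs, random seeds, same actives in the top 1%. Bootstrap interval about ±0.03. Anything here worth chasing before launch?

No, go ahead and launch. The AUC difference of 0.003 is a tenth of your bootstrap margin and is the sort of variation expected from stochastic docking. Even with identical seeds, different processors, builds or threading can shift scores slightly. More importantly, both machines put the same actives in the top 1%, which is the part of the ranking you will act on.

Record the cluster result as your baseline, and save the software version, configuration and seeds with it so that the production run is traceable.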